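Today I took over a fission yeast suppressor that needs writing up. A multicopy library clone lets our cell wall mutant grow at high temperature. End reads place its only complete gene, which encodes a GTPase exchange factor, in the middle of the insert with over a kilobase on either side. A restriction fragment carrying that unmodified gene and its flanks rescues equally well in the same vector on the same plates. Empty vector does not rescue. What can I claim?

I want to say that extra copies of the normal gene suppress, so I should consider what protein these plasmids make.

That claim gets into trouble when a genomic fragment breaks off within a coding sequence and the ribosome continues into the vector. The resulting protein has a foreign end, which can itself cause rescue. A subclone tagged at that end can do the same and look like independent support.

Our gene has more than a kilobase of its own chromosome on each side. Translation starts and stops where it normally does, far from either junction. The restriction fragment preserves that arrangement and adds nothing to the coding sequence. Both plasmids therefore encode the ordinary exchange factor, and the comparison I would want has already been made on shared plates.

I have no reason to build tail variants. I will assemble the spot assay figure, give the coordinates of both inserts, and describe the gene as a multicopy suppressor under these growth conditions. How the additional exchange factor helps the wall remains a question for the discussion.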